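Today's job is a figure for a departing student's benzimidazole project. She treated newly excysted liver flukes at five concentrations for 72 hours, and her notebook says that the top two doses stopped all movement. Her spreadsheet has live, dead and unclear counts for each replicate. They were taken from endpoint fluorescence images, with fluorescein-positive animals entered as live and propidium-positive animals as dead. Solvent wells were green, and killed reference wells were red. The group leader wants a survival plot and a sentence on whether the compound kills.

My first question is what "dead" means in this spreadsheet. If it meant motionless, I could not plot survival, since a drug can hold juveniles still for days without killing them. Her categories came from dyes reporting enzyme activity and membrane damage, though, and both controls behaved properly. The notebook remark about movement played no part in the counts. I can take them at face value and make the ordinary plot.

I will divide the live count by the total examined in each replicate and multiply by 100. Unclear animals stay in that total and get their own column in the accompanying table. Then I will plot the replicate values and their means against log concentration, with the solvent control alongside and the numbers examined in the legend.

Wherever deaths clearly exceed those in the solvent wells, I can write that the compound killed juveniles at that concentration within 72 hours. I will name the staining criterion in the caption. No further experiment is needed for this figure.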